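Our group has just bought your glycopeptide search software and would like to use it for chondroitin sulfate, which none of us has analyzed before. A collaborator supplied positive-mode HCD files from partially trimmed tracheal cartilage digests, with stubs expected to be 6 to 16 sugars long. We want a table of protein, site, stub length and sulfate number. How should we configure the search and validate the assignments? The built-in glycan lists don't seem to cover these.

I would build a custom glycan list, search it as a labile O-glycan on serine, and count sulfates from the precursor mass. Positive-mode HCD strips them from most fragments, but gentle nanospray appears to leave most on the precursor, so these files should give you both peptide and sulfate number.

First ask your collaborator which protease and trimming enzyme they used. For chondroitinase, start with the unsaturated hexasaccharide at 993.2809 Da and add zero to five disaccharides of 379.1115 Da. For hyaluronidase of the hydrolase type, add 18.0106 Da throughout. Give each length from zero sulfates (79.9568 Da each) up to one per GalNAc plus two, making 39 entries. Add phosphate (79.9663 Da) and sialic acid (291.0954 Da) variants in a second pass.

Use the source species' proteome, 10 ppm precursor and 20 ppm fragment tolerances, two missed cleavages and the usual cysteine and methionine modifications. Allow peptide fragments with no glycan or just xylose (132.0423 Da), and glycan fragments without sulfate. Start with one chain per peptide, then try two with semispecific cleavage on the identified proteins, since aggrecan's sites are crowded. Run one file first to check that the size limits admit your largest stubs.

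Filter to 1% FDR, but inspect each distinct assignment, since small hit counts make that estimate shaky. Look for several peptide backbone ions, the bare peptide or peptide plus xylose, and oxonium ions at m/z 204.087 and, for chondroitinase products, 362.108. Check the monoisotopic peak and consider ammonium, sodium and iron adducts. Aggrecan is your natural positive control. If long stubs score poorly, ask for a fully digested aliquot to confirm the peptides.

In the table, mark sites as ambiguous unless there is only one serine or fragments localize the chain. A following glycine is supportive only. Report the precursor's sulfate count, but since source loss can vary between instruments, check it by overlaying chromatograms of forms 79.9568 Da apart. Separate peaks support real glycoforms, while less sulfated forms that coelute exactly with more sulfated ones should be flagged as possible source fragments. If those are substantial, treat the counts as minimums and ask for a rerun with softer source conditions. Sulfate and phosphate differ by only 9.5 mDa, so leave that call open unless fragments retain phosphate.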